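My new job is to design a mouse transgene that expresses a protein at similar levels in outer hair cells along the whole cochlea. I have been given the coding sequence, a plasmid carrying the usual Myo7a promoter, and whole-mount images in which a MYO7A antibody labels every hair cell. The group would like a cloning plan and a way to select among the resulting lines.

Images like these arise when an antibody binds a region shared by several isoforms, so I am seeing their sum. The promoter in my plasmid represents just the canonical one. It should drive inner hair cells strongly, while outer hair cell expression fades from weak at the apex to practically nothing at the base. Basal cells apparently obtain their MYO7A from another start site, though I have no validated promoter from that region.

I therefore need a different promoter, since screening more lines is unlikely to flatten a natural gradient. I will assemble CAG, a loxP-flanked stop, our coding sequence and polyA, then use an early driver such as Gfi1-Cre. Myo15-Cre and prestin drivers could come on too late if we need newborns.

That design is common practice, but I still have to show that it is uniform. At our experimental age, I will image all three turns with fixed settings and score each hair cell type separately. I will select lines by the fraction of positive outer hair cells and their transgene-to-MYO6 intensity ratio.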